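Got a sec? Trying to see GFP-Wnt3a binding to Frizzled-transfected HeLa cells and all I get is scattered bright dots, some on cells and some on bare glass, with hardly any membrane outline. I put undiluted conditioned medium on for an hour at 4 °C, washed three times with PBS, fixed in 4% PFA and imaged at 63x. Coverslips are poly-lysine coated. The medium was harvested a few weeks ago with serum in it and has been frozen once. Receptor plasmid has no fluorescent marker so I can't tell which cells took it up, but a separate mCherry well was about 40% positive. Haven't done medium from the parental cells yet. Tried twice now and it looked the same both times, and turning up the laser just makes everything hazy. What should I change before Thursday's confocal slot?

My best bet is that the dots are Wnt aggregates or debris sticking to the poly-lysine, with too little soluble Wnt left to outline the cells. Dots on bare glass can't be receptor binding, and more laser just raises the background.

These are the likely causes, in order:

- The ligand has aggregated during storage and thawing. Collect fresh medium with 10% serum for 48 to 72 hours if time allows, and keep it at 4 °C. Use serum that hasn't been heat-inactivated if you have it, since heating appears to damage afamin, Wnt3a's serum carrier, though that alone is unlikely to explain the dots. Fresh or frozen, clear the medium at 2,000 g for 10 minutes, then at about 20,000 g for 30 minutes just before use.
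- The coating is trapping particles. HeLa cells grow well on plain glass, so drop the poly-lysine and block with 1% BSA for 30 minutes before binding.
- The real signal is too faint. After fixation, stain with anti-GFP and a far-red secondary, without permeabilizing, to amplify surface signal away from green autofluorescence.
- Too little Frizzled is reaching the surface. Co-transfect mCherry at about a fifth of the total DNA, 24 to 48 hours ahead, so you can compare red cells with their untransfected neighbors. Include a known Wnt3a binder such as FZD8 or FZD5 if available.

For a quick check today, put spun medium, unspun medium and parental medium on cell-free coated coverslips. Dots that disappear with spinning and are absent from parental medium point to particulate GFP-Wnt. If parental medium gives them too, suspect autofluorescent debris. Blot the medium for GFP before and after spinning to confirm that full-length fusion, around 65 to 70 kDa, stays in solution.

On Thursday, include parental medium and mCherry-only cells as controls. Keep the hour at 4 °C, add 20 mM HEPES, and wash quickly in cold PBS with calcium and magnesium. Choose cells by mCherry and focus through their middles, where outlines are clearest.

If there is still no outline, test the medium in a TOPFlash assay, since GFP tagging can reduce Wnt activity. If it is active but dilute, concentrate it five- to tenfold and spin again.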